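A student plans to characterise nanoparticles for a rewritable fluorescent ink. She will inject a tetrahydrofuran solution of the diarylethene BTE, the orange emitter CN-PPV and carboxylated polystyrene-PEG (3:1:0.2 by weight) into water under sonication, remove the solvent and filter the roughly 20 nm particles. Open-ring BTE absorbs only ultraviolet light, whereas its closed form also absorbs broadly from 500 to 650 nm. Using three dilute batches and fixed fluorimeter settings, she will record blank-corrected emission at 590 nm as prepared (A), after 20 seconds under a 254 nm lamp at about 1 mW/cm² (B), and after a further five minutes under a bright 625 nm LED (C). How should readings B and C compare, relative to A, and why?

The starting point is that each particle packs a large excess of BTE within a few nanometres of the CN-PPV chains. Open BTE cannot accept energy from an orange emitter, so the fresh particles should be bright. Ultraviolet light closes the ring and creates an absorption band covering the 590 nm emission, which allows Förster energy transfer. Because excitation also migrates through the polymer, each closed molecule can quench many emitting segments.

I did consider whether the 254 nm lamp could bleach the polymer and imitate that quenching. The dose is only about 20 mJ/cm², which for typical absorption strengths is roughly one or two photons absorbed per chromophore. That is enough for ring closure, which commonly succeeds in tens of percent of excitations. Bleaching is orders of magnitude less efficient, so it should contribute very little. Reading C also checks this, since bleached polymer would not recover under red light.

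The other question is whether the red exposure is sufficient, because ring opening is much less efficient than closure. However, 625 nm lies within the closed form's band, and even 10 mW/cm² for five minutes delivers 3 J/cm², or roughly a few hundred absorbed photons per molecule. At an opening yield of around one percent, that reopens the great majority. If C falls a little short, further recovery with more red light would identify residual closed BTE.

She should therefore see B fall far below A, plausibly to a tenth or less as a rough estimate, and C return close to A. Ultraviolet light creates the closed-ring quencher, and red light converts it back to the open form, leaving the polymer essentially intact.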